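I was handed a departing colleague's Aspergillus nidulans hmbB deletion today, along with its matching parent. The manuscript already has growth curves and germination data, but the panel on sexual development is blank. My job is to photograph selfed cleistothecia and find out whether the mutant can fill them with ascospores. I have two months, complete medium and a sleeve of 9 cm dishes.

Most people would tape the plates after two days to restrict oxygen. Here that would give me tiny, nearly barren bodies, as would ordinary unsealed plates, while the parent looked fine. This mutant apparently needs something intermediate, so I'll pour 40–45 mL per dish and never seal it. The evidence is modest, so I'll run both usual setups too.

I'll look along the colony perimeter for full-sized bodies. Filling takes four to six weeks and viability ebbs meanwhile, so I'll sample at two, four and six, plating spores each time.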